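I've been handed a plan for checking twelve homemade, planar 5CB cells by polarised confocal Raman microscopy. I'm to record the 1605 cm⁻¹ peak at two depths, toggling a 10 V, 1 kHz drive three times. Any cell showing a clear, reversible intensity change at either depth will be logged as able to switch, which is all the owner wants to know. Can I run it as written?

I hesitate because the stimulus affects the light path, and a treatment that changes signal collection can distort the apparent response. Switching alters the refractive index and moves the focus, so raw ratios can suggest different reorientation at depths that behave alike. To compare depths, I would need to normalise to the 625 cm⁻¹ band.

But I'm only being asked whether each cell switches. The index changes because the molecules turn, so even a wholly optical intensity change would show that they had turned somewhere. A dead cell produces neither effect, and the artefact can't make it pass.

I'll run the plan as it stands, polarising along the rubbing, recording the raw peak through three cycles, and passing each cell whose signal follows the drive.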